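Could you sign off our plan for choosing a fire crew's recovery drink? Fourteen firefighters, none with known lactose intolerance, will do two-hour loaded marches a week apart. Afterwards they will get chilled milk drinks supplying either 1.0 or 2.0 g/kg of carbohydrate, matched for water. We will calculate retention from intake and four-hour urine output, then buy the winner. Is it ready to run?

Not until we look at what "retention" contains. You obtain it in bulk and then name it after one ingredient, and any such figure is inflated by whatever else it includes. Biochemists meet this with a calf thymus powder traditionally called histone H3. It can be mostly other histones, so weighing it overstates the H3 dose.

Your figure includes water kept in the body, but also water that stays in the bowel or leaves in stool. Unabsorbed carbohydrate holds water there, so the error will tend to favour the richer drink, and you could buy it for a benefit it doesn't deliver.

After hard exercise, concentrated milk drinks can be malabsorbed even by people with no known intolerance, and the added stool can cancel or reverse a saving in urine. Collect and weigh stool separately after each drink. Subtract its water, trying fractions from 0.75 to 0.90, along with urine, sweat and respiratory losses. Ask about diarrhoea later in the shift, too. Compare the drinks within each firefighter, and choose on hydration grounds only if the ranking holds across that range.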